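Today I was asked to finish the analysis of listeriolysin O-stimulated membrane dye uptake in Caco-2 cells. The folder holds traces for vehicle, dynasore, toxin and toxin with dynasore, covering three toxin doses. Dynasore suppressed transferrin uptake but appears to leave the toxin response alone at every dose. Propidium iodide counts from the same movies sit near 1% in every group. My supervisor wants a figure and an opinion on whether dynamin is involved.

My first question is whether I can take this negative result at face value. I could not if the inhibitor made the cells more vulnerable to the toxin. Two treatments that are harmless separately can permeabilize cells together, and inhibition can then disappear even though the pathway matters. A transferrin control without toxin would miss that.

Here, though, the counts include cells that received both agents, and they cover the period of uptake. They match the vehicle counts and are well under 5%. There is no added damage to explain the result, so I have no reason to repeat the titration.

I will do the ordinary analysis. I will divide each trace by its starting value, then divide toxin by vehicle and the combination by dynasore alone. After that I will compare areas under the curves within each experiment.

If the areas agree, I will report that active dynasore did not reduce stimulated uptake in intact cells at any tested dose. That points toward dynamin independence, which I would confirm with unrelated perturbations, such as dynamin knockdown.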